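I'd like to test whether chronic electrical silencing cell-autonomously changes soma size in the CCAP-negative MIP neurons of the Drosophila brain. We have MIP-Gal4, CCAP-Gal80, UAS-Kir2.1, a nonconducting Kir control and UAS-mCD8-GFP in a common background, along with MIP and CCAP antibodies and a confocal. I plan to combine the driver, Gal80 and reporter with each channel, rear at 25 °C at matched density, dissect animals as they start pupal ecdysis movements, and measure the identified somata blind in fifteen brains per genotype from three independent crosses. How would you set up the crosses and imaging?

Your comparison is well controlled, since the nonconducting channel matches protein load and UAS dosage. Silencing MIP neurons might threaten the very movements you stage by, but CCAP-Gal80 should spare the CCAP cells that drive them, and your antibody will confirm their exclusion. Matched density and behavioral staging should handle most differences in growth.

The less certain point is whether silencing will have been chronic. Pupal ecdysis comes only about twelve hours after pupariation, and GFP at dissection shows only that the driver has been on recently. If these particular cells turn on MIP-Gal4 late, or shed earlier Gal80 expression late, they could complete most of their growth before Kir arrives, giving a misleading null. Larval expression seems likely for some clusters, but I wouldn't assume it for all.

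A positive result has its own limit. You are silencing a population of peptidergic cells that may affect feeding and one another, so altered somata could reflect systemic or circuit effects. Unsilenced neighbors can reveal the former, but strict cell autonomy would eventually require mosaics.

Cross virgins carrying MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP to males of each channel line, in three independent sets at 25 °C. From the first progeny, stain a few second- and third-instar brains, and restrict the study to clusters already GFP-positive, MIP-positive and CCAP-negative then. At ecdysis, process both genotypes together, mount with spacers, and collect unsaturated stacks at about 0.5 µm steps. Measure volumes blind from the membrane outline, and also measure the CCAP-stained, GFP-negative somata in those brains as an unsilenced reference. Analyze your fifteen brains per genotype as the replicates, with cross as a block, and report a change confined to the silenced cells as consistent with cell autonomy.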